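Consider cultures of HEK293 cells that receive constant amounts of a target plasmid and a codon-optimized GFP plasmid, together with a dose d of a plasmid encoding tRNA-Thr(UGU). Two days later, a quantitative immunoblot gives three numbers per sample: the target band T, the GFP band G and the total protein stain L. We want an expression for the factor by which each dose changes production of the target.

Each band depends on the material loaded, a, the plasmid delivered, e, and the output per plasmid. Let the tRNA multiply target output by f(d) and GFP output by g(d), both equal to 1 at zero dose. Within the linear range of detection:

T ∝ a × e × f(d)

G ∝ a × e × g(d)

L ∝ a

The customary ratio removes a and e, but leaves:

[T(d)/G(d)] / [T(0)/G(0)] = f(d)/g(d)

This equals f only when g = 1. Were f equal to 4 and g equal to 2, it would read 2.

Decoding rules seem to guarantee g = 1, since optimized GFP encodes threonine almost entirely with ACC. Yet threonine tRNAs are in short supply in HEK293 cells, and extra tRNA-Thr(UGU) can raise that GFP anyway. Wobble reading is a possible, unproven reason. Support is limited to this tRNA and line, so g must be measured for each pairing.

Dividing by L separates the unknowns:

[T(d)/L(d)] / [T(0)/L(0)] = f(d) × e(d)/e(0)

The procedure follows from these relations.

1. To anticipate f and g, rank tRNAs by measured abundance instead of gene number, and regard every threonine codon in either gene as potentially sensitive.
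2. To keep d meaningful, vary a single tRNA, since several may compete for expression.
3. To isolate g, titrate with the target omitted. Use unrelated tRNAs to establish specificity.
4. Estimate f from the last equation, taking L as total protein or an endogenous protein verified against it.
5. Substitute G for T to estimate g. Only a flat g justifies normalizing to GFP.
6. Average independent transfections to reduce random variation in e. Assay plasmid uptake if bias seems likely.
7. Because f and g include transcript changes, divide each by its mRNA fold change, measured against an endogenous reference. Polysome profiles add evidence about translation. Compare synonymous variants by their f values without assuming that any equals 1.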